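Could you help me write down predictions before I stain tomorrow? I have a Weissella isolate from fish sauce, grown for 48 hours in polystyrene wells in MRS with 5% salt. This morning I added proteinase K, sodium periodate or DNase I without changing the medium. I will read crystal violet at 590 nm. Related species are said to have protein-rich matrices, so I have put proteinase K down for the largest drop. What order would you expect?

The purple in each well comes from the biomass that survives washing, multiplied by its capacity to take up dye. Digestion can change either. Protease and periodate could both give darker wells, possibly by leaving a looser layer that still adheres.

I would allow for DNase giving the only drop. DNA can hold together a two-day-old lactic acid bacterial biofilm, and salty spent medium does not necessarily stop the enzyme. The evidence is slim, so treat that order as provisional, but relatives are an unreliable guide too.

Tomorrow, photograph the wells before dissolving the stain. Subtract the appropriate cell-free blank from each reading, divide treated by buffer control, and use a two-sided test. Check that the control contains everything in the stock, especially any SDS, which binds this dye.

If a ratio exceeds one, count attached cells in parallel wells before claiming growth. If it is near one, confirm reagent activity in your spent MRS. Below one, the target probably helps build or retain the film. Next time, also stain at dosing to help separate those roles.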